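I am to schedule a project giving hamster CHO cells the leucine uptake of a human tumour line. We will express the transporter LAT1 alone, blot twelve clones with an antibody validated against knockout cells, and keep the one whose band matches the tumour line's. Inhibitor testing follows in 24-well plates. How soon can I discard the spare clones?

The usual fear is that the band is the wrong protein, but the knockout validation covers that. What bothers me is that we are multiplying one half of a pair. When more users draw on a fixed stock of something, some go without. Enzymes anchored together on yeast fat droplets can yield less product than the best one anchored alone, probably because the surface has too little room.

LAT1 needs SLC3A2 to reach the membrane, and the host's transporters already use it. My blot would count stranded LAT1 too, so the matching clone could import too little, and I would have thrown away the right one.

The related transporter SLC7A11 tends to give less uptake per unit of protein when added than when native, even at moderate expression, probably through competition for this partner. For LAT1 that is only a suspicion, which comparing uptake per unit of band should settle. I will book leucine uptake assays on the parent, clones and tumour line together, within the linear time range, including clones with clearly stronger bands. The spares can go once one clone matches in uptake per cell.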